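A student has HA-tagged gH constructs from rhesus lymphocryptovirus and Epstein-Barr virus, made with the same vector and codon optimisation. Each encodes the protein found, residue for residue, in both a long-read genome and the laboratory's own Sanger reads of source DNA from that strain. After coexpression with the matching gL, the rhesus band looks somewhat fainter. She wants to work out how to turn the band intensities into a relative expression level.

Load equal total protein in a dilution series and take the ratio of the normalised, unsaturated signals.

To see why, follow how a band arises. Source DNA yields a recorded sequence, the record yields a synthetic gene, and cells accumulate its product. An error in the first step passes through all the others. The original RefSeq rhesus gH has such a probable error near residue 614, which preserves the reading frame but removes a cysteine and severely reduces expression. Overall identity hides it, whereas comparison with independent reads exposes it. Here, two independent determinations already agree with each construct at every residue, so that cause is excluded.

Only the measurement remains. In the linear range, the background-subtracted signal is S = k × E × P, where E is gH per unit of total protein, P is protein loaded and k is detection efficiency. A shared tag and blot should make k similar, giving:

E(rhesus) / E(EBV) = [S(rhesus) / P(rhesus)] / [S(EBV) / P(EBV)].

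If a difference persists across transfections, consider transfection efficiency, gL levels, solubility and real biology.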